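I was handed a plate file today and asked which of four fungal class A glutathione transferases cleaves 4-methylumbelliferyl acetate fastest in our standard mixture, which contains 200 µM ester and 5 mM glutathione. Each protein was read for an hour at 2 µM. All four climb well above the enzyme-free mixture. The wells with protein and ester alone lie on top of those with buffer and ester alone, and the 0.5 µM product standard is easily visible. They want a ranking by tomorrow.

Can I treat the glutathione-free wells as negatives? That goes wrong when an isoform cleaves the ester unaided, especially if glutathione then suppresses it and a usable enzyme gets discarded. But at this protein concentration, that slow reaction should yield at least a few micromolar product in an hour. The reader would have seen it, and those wells match their own blank. Nothing disappears with glutathione, either.

So the ordinary analysis stands. I will take initial slopes with glutathione, subtract the glutathione-containing blank, divide by enzyme concentration and report the ranking for this mixture.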